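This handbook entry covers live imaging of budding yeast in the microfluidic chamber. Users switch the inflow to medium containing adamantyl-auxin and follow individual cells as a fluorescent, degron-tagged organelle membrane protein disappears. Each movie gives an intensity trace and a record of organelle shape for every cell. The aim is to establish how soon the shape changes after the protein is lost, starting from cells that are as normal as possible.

1. Use ADH1-driven OsTIR1(F74G). It provides ample receptor. The stronger TDH3 promoter adds no speed, and can partly deplete cells before filming yet leave more protein at the end, blurring both ends of the movie.
2. Place mIAA7 on the cytosolic side, where the degradation machinery can reach it.
3. Image untagged cells (B) and tagged, receptor-free cells (N) with identical settings. Calculate basal loss as 1 − (F(0) − B)/(N − B), where F is your strain's intensity, because traces scaled to their first frame hide it.
4. Perfuse 0.5 µM adamantyl-auxin and image at 0, 15, 30, 60, 90 and 120 minutes. Report (F(t) − B)/(F(0) − B), with an untreated chamber to check bleaching.
5. Film the early period carefully, since reasonably abundant targets can drop about 90% by 30 minutes and over 95% by 60.
6. If traces flatten high, compare RNR1 with ADH1 before adding receptor. These expectations rest on a few abundant proteins in W303, so your target's best level needs checking.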